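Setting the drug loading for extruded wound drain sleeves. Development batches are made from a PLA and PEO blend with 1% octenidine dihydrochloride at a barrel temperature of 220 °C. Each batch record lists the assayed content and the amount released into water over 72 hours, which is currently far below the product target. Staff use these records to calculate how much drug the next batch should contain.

A release figure arises from two events: drug escapes the polymer, and the surrounding liquid dissolves it. Extrusion near 220 °C can hinder the second by leaving octenidine poorly water-soluble, although still potent. Scaling the loading from water data could therefore overload the sleeves many times over.

1. Expose drug powder to the barrel's temperature and residence time. Compare its water solubility with fresh powder, because evidence for the change is sparse.
2. Determine the heated powder's solubility, S, in 2 wt% Tween 20 at 37 °C, since it represents what sleeves contain.
3. Retest for 72 hours in at least 3M/S of that medium, where M is the drug content. This keeps the liquid well short of saturation.
4. Include water and simulated wound fluid, each with its own standards and placebo blanks at 280 nm, because backgrounds differ.
5. Extract the spent sleeves to confirm that unreleased drug remains.
6. Estimate the loading from wound-fluid release, treating Tween release as a probable upper estimate of exposure. Retest the new batch, because release may not scale proportionally.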